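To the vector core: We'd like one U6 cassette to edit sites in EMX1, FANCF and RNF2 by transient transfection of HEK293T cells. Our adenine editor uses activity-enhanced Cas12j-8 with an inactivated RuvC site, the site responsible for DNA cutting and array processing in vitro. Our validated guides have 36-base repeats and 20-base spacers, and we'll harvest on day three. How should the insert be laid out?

The layout depends on whether an activity lost in a biochemical assay has to be replaced in living cells. Such assays establish what a protein can do in isolation, which can be less than it achieves with a whole cell around it. Taking your RuvC mutation at face value, we would put two tRNAs between the guides and lengthen the insert by about 80%, probably needlessly.

In HEK293T cells, dead engineered Cas12j-8 edits three sites from a plain array roughly as well as it does with single guides. Efficient editing reportedly survives removal of the 3′ HDV ribozyme too. The route to functional guides is unknown, and few spacer sets have been tried.

We suggest U6 followed by repeat, EMX1 spacer, repeat, FANCF spacer, repeat, RNF2 spacer and terminator. Allowing seven bases for initiation and termination, that is 175 bases plus cloning ends.

Please test it beside each single guide and a mixture of all three, with equal editor and total guide DNA. Keep it if it matches the mixture within replicate variation. If only the array lags, we can try another spacer order, a terminal repeat or a 3′ ribozyme, and internal processing elements after that.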